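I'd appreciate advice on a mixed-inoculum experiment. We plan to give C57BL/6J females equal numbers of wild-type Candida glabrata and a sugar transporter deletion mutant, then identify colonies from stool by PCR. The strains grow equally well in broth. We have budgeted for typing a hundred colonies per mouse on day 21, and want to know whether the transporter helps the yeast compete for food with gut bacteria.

Find out whether you will have colonies to type. Untreated mice can retain roughly 10³ CFU/g in the cecum for three weeks, but that expectation rests on one facility. Elsewhere, comparable inocula can disappear in under a week, and the difference is unexplained. Boosting recovery with antibiotics could erase the competition you want to measure.

Start with wild type alone in several cages on chow and plain water. Gavage 10⁸ cells once, and house saline controls apart. Culture weighed stool twice weekly and cecum on day 21, spreading undiluted homogenate on chromogenic Candida agar. Require negative controls and a plateau lasting through day 21 in most mice.

Expected colonies equal CFU/g multiplied by the grams actually plated. With 50 mg in 1 mL, a 0.1 mL aliquot holds 0.005 g, giving about five colonies. Getting a hundred takes about 0.1 g, so plan on more cecal material, less buffer and multiple plates.

If the pilot goes negative, check viability and detection limits, but allow for true clearance. In the competition, report each strain's fraction of positive mice. An animal yielding neither strain provides no ratio.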